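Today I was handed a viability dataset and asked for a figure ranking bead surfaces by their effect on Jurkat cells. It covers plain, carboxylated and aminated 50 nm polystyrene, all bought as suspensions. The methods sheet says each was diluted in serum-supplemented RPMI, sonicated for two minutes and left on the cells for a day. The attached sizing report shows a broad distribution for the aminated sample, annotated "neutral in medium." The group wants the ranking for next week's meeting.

I can only attribute a ranking to surface chemistry if the cells received comparable dispersions. Clusters change delivery and uptake, and one arm apparently contained them. The annotation does not settle why, since aminated beads can lose nearly all their zeta potential and initially remain mostly single. Sonication itself can clump them in serum, even when it suits the other beads.

I will first check the stocks in water, looking for a polydispersity index (PDI) below about 0.08. Then comes the deciding test: I will divide each fresh dilution in medium, vortex one portion, sonicate the other, and size them straight away with a medium blank. Support for this effect is narrow, so I need to see it with our materials.

If only sonication spoils the aminated sample, I will request new viability plates dosed with freshly vortexed beads. Every arm should have a main peak near bead size and a PDI of roughly 0.2 or lower, whatever mixing that takes. I will also request sizing at 24 hours, because vortexed aminated beads can cluster gradually. Until then, my ranking is provisional.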